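# Counting sulfates on chondroitin sulfate glycopeptides

## Sulfates largely survive positive-mode ionization

Sulfates are fragile, so you might expect positive-mode precursor masses to undercount them badly. In nanospray on an Orbitrap Fusion, however, chondroitinase-trimmed glycopeptides of 6 to 18 sugars show limited loss in the source. Precursors can carry about one sulfate per GalNAc.

Extensive loss comes during collisional fragmentation (HCD), after the precursor mass is recorded. Identify the peptide from the fragments and count sulfates from the precursor. One positive-mode run is a workable way to get both, though it is not proven better than negative mode.

## Trimming and acquisition

Enrich tryptic glycopeptides by strong anion exchange and desalt them. Digest with 10 mU chondroitinase ABC in 50 μl of 55 mM ammonium acetate, pH 8.0. Allow 30 seconds for longer chains or three hours for hexasaccharides.

Use C18 nanoLC with 0.2% formic acid and spray at 1.8 kV. Collect MS1 at 120,000 resolution over m/z 600–2000. Fragment charges 2+ to 7+ at 30% and 40% HCD energy and 30,000 resolution.

## Assigning the composition

1. Search serine modifications of 993.2809 + 379.1115k + 79.9568s Da, also as neutral losses. Here k counts disaccharides beyond the hexasaccharide and s counts sulfates. Allow up to two sulfates on hexasaccharides and k + 3 on longer chains. Use tolerances of 5 ppm for precursors and 20 ppm for fragments. Assign chains beyond 12 sugars manually.
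2. Require m/z 362.11 and 214.09, three or more b/y ions, and linker fragments or the bare peptide.
3. Take s from the composition matching the precursor within 10 ppm.
4. Look for phosphate, which matches sulfate within that tolerance and occurs even on extended chains. A fragment 212.0086 Da above the bare peptide indicates phosphorylated xylose, whereas sulfated xylose would add 211.9991 Da. Subtract any phosphate from s.

## Checking for source loss

Natural variation in sulfation could hide some loss.

Overlay chromatograms of precursors 79.9568 Da apart. If the lighter form is minor or elutes separately, accept the counts. Otherwise, rerun with softer source settings. If its share falls, keep those settings and treat earlier counts as minimums. An unchanged share favors a real glycoform, so keep the counts. Without this check, report counts as minimums.

## Other chains and sulfate positions

Limited loss is not established for other instruments, other source settings or heparan sulfate. Long undigested chains, such as bikunin's, are mostly too heterogeneous to assign.

This method does not sequence the sulfation pattern. If positions matter, try adding negative-mode fragmentation, keeping the positive run because negative mode generally fragments peptides poorly. For the peptide and total count on trimmed chains, start with positive mode alone.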